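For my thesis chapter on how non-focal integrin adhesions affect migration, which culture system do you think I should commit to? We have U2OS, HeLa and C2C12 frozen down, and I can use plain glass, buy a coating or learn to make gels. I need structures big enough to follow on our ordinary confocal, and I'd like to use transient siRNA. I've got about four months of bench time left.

Commit to U2OS on plain glass in medium with 10% serum. Serum supplies vitronectin, and after two to three days they form αVβ5 reticular adhesions large enough for ordinary confocal. They also migrate reasonably and transfect well.

Reverse transfect with 10 to 20 nM siRNA, replate sparsely the next day, and track at 72 to 96 hours. Use two independent siRNAs and a non-targeting control. Since β5 knockdown also affects focal adhesions, compare it with AP2 depletion, remembering that this also impairs endocytosis.

Spend week one confirming β5-positive, vinculin-negative structures. If they're scarce, try another serum lot or titrate vitronectin. Alongside, pilot C2C12 in 10% serum on a thin fibrillar collagen I gel, which is quick to learn. They usually form large networks in one to three days, within your siRNA window, whereas on vitronectin they can take ten. Switch if those are easier to follow. HeLa is a good fallback for plaques but migrates less.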